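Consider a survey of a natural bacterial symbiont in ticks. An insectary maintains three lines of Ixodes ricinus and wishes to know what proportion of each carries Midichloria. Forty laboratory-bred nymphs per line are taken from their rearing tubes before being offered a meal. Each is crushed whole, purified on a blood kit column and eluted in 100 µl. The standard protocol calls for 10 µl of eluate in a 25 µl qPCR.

Follow the standard protocol at 10 µl, with the usual blanks and positive controls, and report the proportion positive in each line with a binomial confidence interval. A generous template volume improves the chance of finding a scarce target. For an eluate holding 30 copies, a 10 µl well receives at least one about 95% of the time, against about 45% for a 2 µl well.

That advantage can be reversed when ticks are collected from the bodies of animals. Their extracts may suppress amplification even if the ticks are flat and a blood kit is used. The sign is complete loss of a particular target in some extracts, with little Cq delay in the rest. Such surveys should use about 2 µl and validate it by counting spike failures per target in dozens of host-collected ticks.

The nymphs here are laboratory-bred and were sampled unfed from their tubes, so they fall outside that situation and a smaller volume would only sacrifice sensitivity. Because laboratories report differing experiences with inhibition, a reader using an unfamiliar kit can confirm this by spiking some extracts and comparing them with the spike alone.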